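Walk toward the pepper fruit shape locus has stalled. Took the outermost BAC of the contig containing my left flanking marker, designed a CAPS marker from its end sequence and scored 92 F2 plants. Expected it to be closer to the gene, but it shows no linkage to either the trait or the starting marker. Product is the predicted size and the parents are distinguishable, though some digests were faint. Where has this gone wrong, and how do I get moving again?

Most likely your CAPS marker is scoring a copy of that sequence elsewhere in the genome. Pepper is roughly 80% repeats, and another copy can easily give the predicted product size. The next possibility is that the BAC is chimeric or wrongly placed, since terminal clones have the least support. Partial digestion would inflate the heterozygote count but rarely erase tight linkage.

First, rescore using only clear digests and check for 1:2:1 segregation. If linkage appears, repeat the faint samples with cleaned product, more enzyme and parental controls. Then BLAST the end sequence against a pepper genome. Many strong hits indicate a repeat, while a single hit on another chromosome implicates the clone.

At the bench, test the primers on the BAC and its neighbours, and sequence the BAC and parental products. Mixed traces from inbred parents suggest multiple copies. Test the BAC's inner end too, because its outer end may legitimately overhang every neighbour.

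For a repeat, redesign from low-copy sequence, ideally an intron with primers in the flanking exons. For a bad clone, step back to one with several supporting overlaps. If no ends are usable, sequence two or three terminal BACs or take markers from the reference interval. Map each new marker before screening the library again, and use your recombinants to confirm you are walking toward the gene.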